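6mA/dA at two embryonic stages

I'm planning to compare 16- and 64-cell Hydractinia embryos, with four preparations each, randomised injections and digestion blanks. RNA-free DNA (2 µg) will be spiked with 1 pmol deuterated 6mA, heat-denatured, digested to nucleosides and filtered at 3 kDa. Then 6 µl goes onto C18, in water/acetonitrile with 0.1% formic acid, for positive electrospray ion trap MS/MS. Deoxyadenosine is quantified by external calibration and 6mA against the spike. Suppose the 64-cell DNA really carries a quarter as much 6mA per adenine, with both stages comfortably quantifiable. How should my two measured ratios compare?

Deuterated 6mA elutes with, or very close to, native 6mA, so it corrects for losses and ionisation changes affecting the numerator. Deoxyadenosine has no such correction. If salts or other digest components suppress its signal relative to the external standards, you will underestimate dA and overestimate 6mA/dA.

To distort the comparison, though, that suppression would have to differ between stages. Both samples are 2 µg of purified DNA with essentially the same base composition, digested in the same reagents and injected at the same volume. The dA therefore elutes at the same concentration against much the same background, and randomising the injections spreads any drift across both groups. If dA read 20% low, for example, both ratios would be 25% high and the fold difference would be unchanged.

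Your 64-cell ratio should come out at about a quarter of the 16-cell ratio, within the scatter of the four preparations. With dA peaks of similar size, the difference will appear as a roughly fourfold drop in native 6mA relative to the spike.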